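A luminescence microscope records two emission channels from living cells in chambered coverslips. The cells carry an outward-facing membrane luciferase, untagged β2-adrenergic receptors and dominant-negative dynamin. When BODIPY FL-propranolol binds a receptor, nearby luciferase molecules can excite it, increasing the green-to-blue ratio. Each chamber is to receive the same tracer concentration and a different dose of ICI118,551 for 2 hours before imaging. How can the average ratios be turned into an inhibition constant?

Keep the chambers on ice throughout the incubation, and image each promptly after adding substrate. The reason follows from how the signal arises.

The background-subtracted ratio S is roughly proportional to surface receptor density N times tracer occupancy θ. With tracer concentration L and competitor concentration I,

θ(I) = L/[L + Kd(1 + I/Ki)].

Dividing by the tracer-only chamber gives

S(I)/S(0) = [N(I)/N(0)] × [θ(I)/θ(0)].

This describes pure competition only when N is independent of dose. Mutant dynamin restricts receptor removal but permits delivery, so it cannot guarantee that condition. Indeed, at room temperature, low ICI118,551 doses push this quotient above one, which falling occupancy cannot explain. Increased N could, although that mechanism is untested. Ice restores the expected decline, and replacing a plate reader with a camera changes none of this reasoning.

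Once you have verified a monotonic curve with every dose included, fit one site. Setting θ(I)/θ(0) = 1/2 yields Ki = IC50/(1 + L/Kd). Use a Kd measured on ice, and check equilibrium by showing that longer incubation gives the same IC50.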